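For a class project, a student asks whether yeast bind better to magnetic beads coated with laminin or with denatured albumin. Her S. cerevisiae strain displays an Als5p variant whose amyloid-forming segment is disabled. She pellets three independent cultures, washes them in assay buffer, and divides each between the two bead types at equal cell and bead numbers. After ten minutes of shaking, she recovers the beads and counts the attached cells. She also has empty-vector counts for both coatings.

**1. What would a hasty verdict on these counts get wrong?**

It would reject usable data because the cells were centrifuged. That objection applies when a force-activated adhesin, such as normal Als5p, is meant to be measured in its culture state. One spin and a gentle resuspension can then increase binding by half or more, so the cells should be grown in buffered medium and assayed directly.

**2. Which detail settles the matter here?**

Her variant lacks a working amyloid-forming segment. Activation depends on that segment, which is thought to cluster the adhesins after force exposes it. The variant can still bind ligand, but the route by which washing would boost its binding is missing. Washing simply gives her a defined buffer and removes spent medium.

**3. How should she proceed?**

She should keep her protocol and analyze the counts as usual. For each coating, she subtracts the matching empty-vector background. She then takes the difference between coatings within each culture and reports the mean difference with its uncertainty across the three cultures.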